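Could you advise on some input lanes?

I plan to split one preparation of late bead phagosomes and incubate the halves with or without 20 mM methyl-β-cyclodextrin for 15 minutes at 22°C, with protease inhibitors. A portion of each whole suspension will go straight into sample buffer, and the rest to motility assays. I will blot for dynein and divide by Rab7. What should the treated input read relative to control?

Degradation is the usual fear, but your inhibitors and short incubation should cover that. The other question is whether the divisor falls without the signal, as when drinking dilutes urine and makes a constant background seem to rise after correction. That requires reference protein to leave the sample. With washed phagosomes it can: extraction removes about half the Rab7 and flotillin, dynein stays, and the ratio falsely doubles. Labs' results vary, so anyone blotting pellets should check retention.

You never discard the liquid, so released Rab7 still reaches the gel. Expect a value near one, and normalise as planned. Report it as total input, which will hold steady even if bound dynein loses its clustering and your motility assay shows transport failing.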